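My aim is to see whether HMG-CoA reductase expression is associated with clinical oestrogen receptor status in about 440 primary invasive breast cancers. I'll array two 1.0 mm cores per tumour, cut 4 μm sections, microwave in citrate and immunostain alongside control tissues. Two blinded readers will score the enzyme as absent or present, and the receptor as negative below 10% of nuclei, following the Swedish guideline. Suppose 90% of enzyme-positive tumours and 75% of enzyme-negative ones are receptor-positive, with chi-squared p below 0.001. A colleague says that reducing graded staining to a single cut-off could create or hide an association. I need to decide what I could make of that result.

Your colleague's concern matters more for a null result than for this one. A cut-off fixed beforehand discards information and usually weakens an association. It could mislead if you tried several thresholds and kept the best, but absent versus present and the guideline's 10% are both set in advance. Oestrogen receptor staining is also mostly either near zero or widespread, so few tumours would change category with a modest shift in threshold.

If the result were wrong despite good controls, I would look at the original fixation. Separately processed control tissues cannot reveal a poorly preserved tumour block, which could lose both antigens and be scored double-negative. To bring receptor positivity from 90% down to 75%, however, about one in six enzyme-negative tumours would have to be damaged enough to lose the receptor completely or fall below threshold, with the enzyme-positive group largely spared. That is a lot for routinely processed diagnostic tissue, particularly as receptor staining is usually strong. It is unlikely to explain the whole gap, and you can check cheaply by looking for stained normal ducts in double-negative cores, where present.

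You could conclude that detectable HMG-CoA reductase staining is positively associated with clinical oestrogen receptor status in this series. The difference is 15 percentage points, with an odds ratio of 3, and you should report it with its confidence interval. Most enzyme-negative tumours are still receptor-positive, so the association is moderate, and it does not show that either protein regulates the other.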